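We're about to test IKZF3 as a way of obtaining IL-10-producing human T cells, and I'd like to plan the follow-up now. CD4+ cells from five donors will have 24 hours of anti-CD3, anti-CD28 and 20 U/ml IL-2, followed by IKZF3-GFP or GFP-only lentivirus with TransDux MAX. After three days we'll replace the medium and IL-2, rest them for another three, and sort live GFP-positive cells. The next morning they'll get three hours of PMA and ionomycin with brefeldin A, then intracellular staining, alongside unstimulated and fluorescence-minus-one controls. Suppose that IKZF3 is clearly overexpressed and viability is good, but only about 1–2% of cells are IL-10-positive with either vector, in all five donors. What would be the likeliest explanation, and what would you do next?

Consider what these cells have been through by the time you stain them. They were activated, transduced a day later, and then spent about six days accumulating IKZF3 while their activation subsided. Any early, transient IL-10 burst could be over. However, you want cells that retain the ability to produce IL-10, and those should respond to PMA and ionomycin after resting. A missed burst would not meet that goal.

Sorting stress could also blunt their response, but they have had a night to recover and remain viable. Three hours is somewhat short for IL-10, yet it would have to conceal nearly all of a substantial induced population in five donors. That is unlikely when 1–2% is an ordinary background for CD4 cells cultured this way.

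The likeliest explanation is that IKZF3 alone is insufficient to make these cells produce IL-10. It may accompany that state, or need partners and accessible chromatin that these conditions don't supply. I would confirm responsiveness once with IL-2 or TNF staining and an IL-10-inducing positive control, then move on from IKZF3 alone. Try IL-27-based conditioning or MAF and PRDM1 expression, with and without IKZF3, measuring secreted IL-10 too. Knocking out IKZF3 under inducing conditions would separately test whether it is required.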